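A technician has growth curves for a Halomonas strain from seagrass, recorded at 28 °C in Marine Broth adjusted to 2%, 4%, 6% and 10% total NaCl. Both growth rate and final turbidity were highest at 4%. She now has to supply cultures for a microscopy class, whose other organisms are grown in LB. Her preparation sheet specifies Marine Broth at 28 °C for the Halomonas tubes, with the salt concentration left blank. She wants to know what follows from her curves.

Use 4% total NaCl, or 40 g per litre including the broth's own. Each curve arises from a strain, a base medium, a temperature and a salt level together. Varying only salt therefore identifies the best tested level for that base. Changing the base can shift the requirement, often upward in LB, which is why a move to LB would start at 8%, with 2% as the fallback. Her sheet keeps the strain, Marine Broth and temperature unchanged. The conditions behind her measurement still hold, so its result carries over directly.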